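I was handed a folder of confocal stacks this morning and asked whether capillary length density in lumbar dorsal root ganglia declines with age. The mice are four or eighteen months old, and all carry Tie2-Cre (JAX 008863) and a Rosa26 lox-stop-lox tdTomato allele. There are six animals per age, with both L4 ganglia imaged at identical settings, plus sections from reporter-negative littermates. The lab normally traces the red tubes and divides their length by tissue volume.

My first question is whether a red tube here can be trusted to be a vessel. That becomes doubtful with constitutive Cdh5-Cre, JAX 033055, which recombines nearly all lumbar dorsal root and nodose ganglion neurons while sparing sympathetic stellate neurons. Its promoter is probably active briefly in the embryonic sensory lineage, and the excision lasts for life. In that cross I would expect bright cell bodies, and probably axons that a tracing program could follow as capillaries.

These animals carry Tie2-Cre, JAX 008863, which labels endothelium and leaves dorsal root ganglion neurons unlabeled. That source of false vessels is absent, so the lab's normal tracing is appropriate. Tie2-Cre does label blood lineages, including macrophages, but our routine of accepting only continuous tubes deals with those scattered cells.

I will proceed as usual:

1. I will have the files coded so that I cannot tell the ages.
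2. I will set background from the reporter-negative sections, paying attention to autofluorescent pigment in older tissue, and fix the threshold rule before measuring.
3. I will outline the neuron-rich region in each stack, leaving out the capsule and nerve roots. Its volume is the sum of the outlined areas multiplied by the z-step.
4. I will segment continuous red tubes, discard isolated cells and reduce the tubes to centerlines, inspecting each overlay for gaps and false joins.
5. For each mouse, I will divide total centerline length from both ganglia by total sampled volume, giving millimeters per cubic millimeter.
6. I will decode the files, plot one value per mouse and report the difference between ages with a Welch 95% confidence interval.

The existing images are enough for this job, and I can start tracing today.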